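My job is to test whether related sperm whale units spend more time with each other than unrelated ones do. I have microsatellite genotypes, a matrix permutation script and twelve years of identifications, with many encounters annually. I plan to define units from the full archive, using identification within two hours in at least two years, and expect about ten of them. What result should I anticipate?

I notice that the behaviour I want to measure also defines the things I'm comparing. If enough contact joins two groups permanently, then a long archive will absorb some of the strongest relationships between groups into the groups themselves.

For me, that means two units on their way to merging could become a single row of the matrix. If they're close kin, I'd lose my best positive pair and might conclude that kinship is irrelevant. If they're unrelated, I'd lose a counterexample. Matrilines that often part could be hidden in a row too. So I can't predict the correlation yet, and hunting for one stray link won't help where many whales are cross-linked.

I'll treat the list as a draft and, without looking at genotypes, work out daily half-weight indices and modularity for each well-observed year. Above roughly 0.3, I'll follow the subsets' days together and apart across the record. Ups and downs mean one unit with labelled modules. A sustained climb to near-constant company means that I keep both original units and note when they merged. Since one such pair can drive nearly the whole correlation, I'll then run the between-unit test with and without the merging pairs.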